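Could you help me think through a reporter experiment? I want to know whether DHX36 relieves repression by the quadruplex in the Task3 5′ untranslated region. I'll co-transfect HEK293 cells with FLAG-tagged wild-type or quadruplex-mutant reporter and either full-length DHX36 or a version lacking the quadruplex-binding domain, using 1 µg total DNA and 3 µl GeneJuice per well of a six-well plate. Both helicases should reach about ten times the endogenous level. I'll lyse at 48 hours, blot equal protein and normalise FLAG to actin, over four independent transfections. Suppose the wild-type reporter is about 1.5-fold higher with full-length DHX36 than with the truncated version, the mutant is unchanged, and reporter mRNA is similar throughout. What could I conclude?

The useful feature is that the increase needs both the helicase's binding domain and the reporter's quadruplex. Similar mRNA levels make transcription or transcript stability an unlikely explanation, which points to more protein being made per message.

Could tenfold overexpression be stressing the cells enough to shift FLAG output? Both arms receive the same DNA load and reagent and make similar amounts of helicase, so that burden is shared. Any extra toxicity from the active enzyme should also affect the mutant reporter, which encodes the same protein, and would more likely lower its output than raise it. With the mutant unchanged, poor cell health doesn't explain a selective rise in wild type.

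Provided the 1.5-fold difference is consistent across your four transfections, you can conclude that overexpressed full-length DHX36 modestly relieves quadruplex-dependent repression of the Task3 reporter relative to the truncated protein. The effect depends on the quadruplex-binding domain and most likely acts on translation, as expected if DHX36 binds and resolves the structure.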